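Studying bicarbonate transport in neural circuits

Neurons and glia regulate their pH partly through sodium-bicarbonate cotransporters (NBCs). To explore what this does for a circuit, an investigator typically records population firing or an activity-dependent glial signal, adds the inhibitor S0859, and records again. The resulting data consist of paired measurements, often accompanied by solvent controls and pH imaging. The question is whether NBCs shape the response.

Genetic deletion or knockdown is the better tool whenever the response depends on GABA-A receptors. At 50 µM, S0859 can silence these receptors within minutes while glutamatergic transmission continues. Solvent controls miss this action, and acidification may simply accompany it. The evidence is narrow, and potency in slices or at lower doses is uncertain.

Anyone using the drug should therefore test their own dose, exposure and tissue age. Under tetrodotoxin, apply 30 µM isoguvacine focally before, during and after treatment. Collect whole-cell currents at several voltages with defined chloride and strong pH buffering, and fit I = g(V − E_GABA). Receptor inhibition reduces g, while gradient changes chiefly shift E_GABA. If 1 − g_drug/g_baseline exceeds vehicle rundown, impose an equal block with gabazine and see whether it mimics the original result.

Finally, manipulate the transporter genetically and check pH recovery. Attribute the response to NBCs only when it is reproduced with GABA-A conductance intact. Otherwise, describe the drug's effect and state that the two mechanisms have not been separated.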